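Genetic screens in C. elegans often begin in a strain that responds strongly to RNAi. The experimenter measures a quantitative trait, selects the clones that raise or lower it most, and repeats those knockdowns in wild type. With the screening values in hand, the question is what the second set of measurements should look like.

As a simple model, write a gene's effect as E = g(x) + n(y), where x and y are its depletion in gut and neurons.

If only the gut matters and g is proportional to x, reducing depletion multiplies E by a positive fraction. Selecting extreme hits adds further shrinkage. Signs then change only through noise near zero.

Either assumption can fail. Wild-type neurons largely resist feeding RNAi, so losing a dominant n can expose an opposing g. Alternatively, g itself may change sign between partial and severe depletion. Neither route requires a small final effect. Predict many weakened hits and a separate handful of reversals, possibly large.

Estimate E = log2(knockdown/own empty-vector control) in both strains, stage-matched and side by side. Test two-sidedly, and independently repeat hits whose confidence intervals fall on opposite sides of zero.

Then lower depletion by diluting the RNAi bacteria in the enhanced strain. If the wild-type sign appears, depth is the likely cause. Otherwise, separate the terms with gut-restricted and neuronal knockdown. Evidence for reversals is limited, and both routes remain hypotheses until checked.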